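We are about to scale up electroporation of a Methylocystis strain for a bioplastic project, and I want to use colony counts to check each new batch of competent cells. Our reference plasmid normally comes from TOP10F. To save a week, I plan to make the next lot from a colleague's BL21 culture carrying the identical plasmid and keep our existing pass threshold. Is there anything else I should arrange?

The detail that stands out is BL21, which, unlike TOP10F, is naturally Dcm⁻. In Methylotuvimicrobium alcaliphilum, moving a plasmid from TOP10F to a Dcm⁻ host can take the colony count to zero. Whether your Methylocystis cares is a matter for a direct check, but if it does, you would discard good cells. Using one cell batch, pulse 1 µg from each host side by side, three times, with a no-DNA control, and plate everything. Keep TOP10F as your reference source unless the BL21 DNA matches or beats it in every round.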